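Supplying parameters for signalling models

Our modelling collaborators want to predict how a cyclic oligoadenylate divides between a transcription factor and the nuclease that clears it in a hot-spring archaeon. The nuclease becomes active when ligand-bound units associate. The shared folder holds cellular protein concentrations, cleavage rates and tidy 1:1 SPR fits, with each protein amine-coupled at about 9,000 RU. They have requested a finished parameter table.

The nuclease's fitted KD may already include cleavage by tightly packed neighbours. Exporting it would count turnover twice and could greatly understate the nuclease's share.

1. Repeat its measurement at about six decreasing densities, because spacing hinders assembly.
2. Include a non-cleavable analogue throughout. A constant analogue KD alongside a falling native KD indicates turnover.
3. Export the native value once it levels off and matches the analogue, since that reflects binding.
4. If signal disappears first, export an upper bound, with the analogue's KD marked as a surrogate because its modification may alter affinity.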